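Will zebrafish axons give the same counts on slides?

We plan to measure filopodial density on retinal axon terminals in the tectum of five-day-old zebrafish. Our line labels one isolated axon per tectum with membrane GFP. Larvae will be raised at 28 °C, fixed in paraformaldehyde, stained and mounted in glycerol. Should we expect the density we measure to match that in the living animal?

Best answer. The usual worry is assigning protrusions to the wrong axon, but with one labelled axon per tectum you can set that aside.

I'd look instead at using a preserved sample to stand for very thin living structures. These can be lost while their thicker supports remain, probably because fine membrane processes are difficult to stabilise. If your axon shafts survive and some filopodia don't, density will come out too low, and a good-looking arbor will give no warning.

I can't say whether that happens in your fish, or by how much. The evidence is from adult Drosophila s-LNv terminals, where fixation removes numerous bouton filopodia, so protrusions there should be counted in fresh, unfixed brains. To check yours, image anaesthetised larvae, fix them immediately and reimage the same terminals. Divide fixed counts by live counts, using repeated live stacks to judge ordinary turnover. Hold reporter and temperature constant, since they may affect remodelling. If the drop exceeds what turnover explains, measure density in living larvae.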